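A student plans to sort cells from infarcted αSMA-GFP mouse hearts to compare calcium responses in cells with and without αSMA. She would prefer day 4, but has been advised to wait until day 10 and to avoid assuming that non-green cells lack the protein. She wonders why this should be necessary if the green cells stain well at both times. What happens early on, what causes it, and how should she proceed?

**Question 1. Why is good staining of the green cells insufficient?**

It tests only one direction. Purity is the number of cells with both GFP and αSMA divided by all GFP-positive cells. Capture is that same number divided by all αSMA-positive cells. In these hearts at day 4, purity is high, but about four in five αSMA-positive cells lack GFP. Her non-green fraction would hold most of the cells that carry the protein. By day 10, both purity and capture are high.

**Question 2. Why does the reporter miss so many cells early?**

The cause is unsettled. One possibility is that GFP lags behind αSMA as cells switch the protein on. Another is that the missed cells are vascular mural cells, which also express αSMA and might never show GFP. The second idea fits the pattern in injured mouse heart, where early αSMA staining is confined to vessels and substantial staining elsewhere appears around days 7 to 8.

The distinction matters for an early comparison. With a lag, non-green fibroblasts would include αSMA-positive cells. With missed mural cells, non-green fibroblasts could still be a valid negative comparator. Sorting on day 10 works under either explanation.

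**Question 3. What should she do?**

She should use day 10 unless her question depends on the early response. Keeping day 4 would require co-staining a sample from that day for αSMA and a fibroblast marker, then finding high purity and high capture among fibroblasts. A low value would send her to a later day.

Her calcium comparison does not require early cells, so she should harvest on day 10 and digest the ventricles to a suspension. She should exclude dead cells with 7AAD, set GFP background using uninjured fibroblasts, and collect both fractions. She should then stain an aliquot of the non-green cells, expecting little αSMA, and on that result use them as her negative group.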